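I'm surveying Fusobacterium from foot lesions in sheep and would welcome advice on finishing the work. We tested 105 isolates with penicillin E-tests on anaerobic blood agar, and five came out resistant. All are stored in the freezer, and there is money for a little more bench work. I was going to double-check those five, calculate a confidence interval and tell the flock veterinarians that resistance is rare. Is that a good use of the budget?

Spend most of it on the other 100. Penicillin strips can read too low in fastidious anaerobes, so any missed resistance sits among your susceptible isolates. Neither checking the five nor adding a confidence interval will expose it. Something like half could be missed, though the evidence is limited and only retesting will tell for your organism.

Run agar dilution on the five and on all 100, or on as large a random sample as you can afford. Prepare doubling penicillin concentrations spanning the breakpoint in Brucella agar with 5% sheep blood, hemin and vitamin K. Spot about 100,000 colony-forming units, include reference strains and drug-free plates, and read after 48 hours anaerobically. Use one breakpoint for both methods.

If you sample, estimate resistance as p + (1 − p)q. Here p is the number of your five that are confirmed, divided by 105, and q is the fraction of retested susceptible isolates that prove resistant. Give the veterinarians that estimate. If they need something sooner, tell them the strip figure is unconfirmed and probably too low.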